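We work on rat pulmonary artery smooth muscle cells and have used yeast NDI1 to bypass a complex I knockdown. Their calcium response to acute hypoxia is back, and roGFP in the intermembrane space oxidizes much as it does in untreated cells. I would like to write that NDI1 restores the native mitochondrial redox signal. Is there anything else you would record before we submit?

An intermembrane space probe reports oxidation wherever the peroxide originated. NDI1 faces the matrix, and in glomus cells it can turn the hypoxic fall in matrix ROS into a rise while the outer signal looks normal.

Record matrix roGFP in control and knockdown cells, each with and without GFP-free NDI1. Calculate background-subtracted F400/F484, subtract baseline from the hypoxic value, and confirm recovery. A rise unique to NDI1 cells would contradict your sentence. Establish the direction yourself, because the glomus evidence is slim and smooth muscle may differ.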